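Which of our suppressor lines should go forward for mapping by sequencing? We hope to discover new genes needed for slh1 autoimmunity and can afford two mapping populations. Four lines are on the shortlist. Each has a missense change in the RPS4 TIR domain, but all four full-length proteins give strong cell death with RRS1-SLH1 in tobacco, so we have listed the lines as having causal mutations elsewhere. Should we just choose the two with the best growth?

All four lines carry changes in the signaling domain of the very receptor that slh1 autoimmunity requires, and you have cleared those changes using only an overexpressed receptor pair. That assay can give strong death with a defective TIR domain. You could pay for two mapping populations and simply rediscover RPS4, however well the lines grow.

First, move each substitution into an RPS4 fragment covering residues 1–250, fused at its C terminus to GFP. The wild-type fragment kills Nicotiana tabacum tissue by itself. Express each mutant fragment without partner or effector, alongside the wild-type fragment and free GFP on one leaf, and assess death about three days later. This is the result most likely to change your shortlist.

Next, repeat the full-length test with RRS1-SLH1, omitting wild-type RRS1 because it dampens autoactivity. Set up RRS1 plus AvrRps4 separately. Death under both conditions still does not clear an allele. Collect tissue from both formats before it collapses and check accumulation by immunoblot.

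Then sort the lines. A normally accumulating variant that consistently loses activity in either format is impaired, so put its line on hold even if only the fragment fails. Variants active in both formats are candidate passengers, and those lines are your best prospects for new genes.

Finally, confirm the assignments before buying sequencing. Because slh1 is recessive, you can cross each line to an RRS1 knockout and to a knockout of both RRS1 and RPS4. If the first progeny are stunted and express defense genes while the second are healthy, the RPS4 change explains suppression. Take that line off the mapping list.

The crosses matter because fragment-only defects have little genetic validation, and some might be tolerated in the plant. A known neutral variant, if available, is a useful extra control. Choose your two populations from the lines that RPS4 does not explain.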